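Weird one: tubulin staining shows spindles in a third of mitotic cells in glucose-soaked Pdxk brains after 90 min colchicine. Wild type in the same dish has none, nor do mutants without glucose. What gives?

Glucose makes some Pdxk mutant spindles resistant to colchicine. The wild type shows that the drug works. The suspected but unproven cause is microtubule stabilization linked to loss of tubulin's terminal tyrosine. Colchicine acts through free tubulin, so spindles that barely exchange subunits can outlast it.

Add 1.7 mM tyrosine (0.31 mg/mL) to every group from the start of the soak, dissolving it in warm saline and cooling before adding serum. Expect it to roughly halve resistance, though this may vary with allele and glucose level. Stain glucose-soaked mutants with and without it, scoring blind by brain, and confirm that breakage is unchanged. PLP at 1 mM also helps, but it suppresses breakage, so reserve it for rescue controls.

If tyrosine does nothing, consider these causes:

1. The cells are stalled, energy depleted or dying. ATP depletion protects microtubules from depolymerizing drugs. Check ATP and a viability dye, and try a shorter or weaker glucose soak. Few anaphases even without drug favors stalled cells.
2. Less drug reaches the cells, through altered barrier permeability or efflux. Survivors concentrated deep in the brain would favor this. Try five times the dose, which may or may not clear them, or nick the sheath.
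3. The structures are remnants, such as centrosomal asters or central spindles. Costain for phospho-histone H3 and centrosomin to confirm that they are bipolar spindles in early mitosis.

Add an equimolar mannitol control for osmotic stress.

If you only need chromosome spreads, those made without tyrosine remain usable, though they may yield fewer metaphases. Watch for anaphases, which signal failed arrest, and avoid comparing mitotic indices until the arrest is equivalent.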